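In droplet single-cell RNA sequencing of adult mouse mammary epithelium, some clusters that look like intermediates between two neighboring cell types carry the signatures of doublets, two cells sharing one barcode. These clusters co-express hormone-sensing and alveolar luminal markers, show high transcript counts, lack markers of their own, and closely match the average of their two parents. They appear in both sorted and unsorted preparations, and can be large enough to imply an overall doublet rate several times the roughly 10% or less expected from loading. The loading rate counts only chance co-encapsulation, so exceeding it does not make a cluster real. The likely reason for the excess is that neighbors stay attached through dissociation, although some of these barcodes may be real, RNA-rich intermediates.

The following screen is a workable way to handle such clusters.

1. Cluster each sample separately before integration or trajectory inference. Look for mixed clusters with elevated transcript and gene counts and no distinguishing markers.
2. Score the cell cycle. Proliferating luminal cells also have high counts and resemble the suspected doublets, but express distinctive genes such as Mki67. Keep clusters with their own markers or singlet-level counts.
3. See whether calls from DoubletFinder, a doublet detection tool, concentrate in the cluster. An expected rate of 20%, with pN = 0.25 and pK chosen per sample, is a workable setting.
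4. For clusters still suspect, build a synthetic doublet by averaging the two parents' mean normalized expression profiles, and correlate it with the cluster's mean profile. A correlation of at least 0.99 is a working criterion, but is not sufficient by itself. Related cells correlate highly anyway, so also compare each parent alone.
5. Remove clusters that combine high counts, no distinguishing markers, concentrated doublet calls and a match to the mixture, and report them as putative doublets. Then merge the samples within each dataset and repeat at a 10% expected rate.

How well this carries over to other epithelia, cell pairs or platforms beyond 10x Chromium isn't established, nor is how many real cells the screen discards. The loading rate remains a reasonable guide for fully separated cells.

Before claiming an intermediate, stain an aliquot of the loading suspension for nuclei and one marker of each parent. Under a microscope, compare how many double-positive objects are attached pairs, which point to doublets, and how many are single cells, which support real co-expression.

By default, treat a cluster mixing adjacent cell types' markers as suspected doublets, even after sorting, and run the whole screen, including the synthetic mixture, before naming it.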